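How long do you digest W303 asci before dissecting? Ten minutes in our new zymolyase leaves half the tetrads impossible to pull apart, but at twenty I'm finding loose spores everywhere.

Try 14 to 15 minutes at the same concentration and temperature, since you've already bracketed it nicely.

Batches vary, so the quickest way to settle it is to set up one digest and take aliquots at 12, 14 and 16 minutes. Stop each by gently adding several volumes of ice-cold water or 1 M sorbitol and putting it on ice. Pick the earliest one where the ascus wall has faded and the four spores have relaxed into a loose diamond but still travel together. If the window is too narrow to hit reliably, halve the enzyme and start checking at about 25 minutes.

Loose spores also come from handling, so don't vortex or spin after digestion. Use a cut tip and let the drop run down the tilted plate. For the odd stubborn tetrad, rest the needle on it and tap the bench gently.

Once you have a time, freeze the enzyme in single-use aliquots and keep the amount of cells similar so that it holds.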